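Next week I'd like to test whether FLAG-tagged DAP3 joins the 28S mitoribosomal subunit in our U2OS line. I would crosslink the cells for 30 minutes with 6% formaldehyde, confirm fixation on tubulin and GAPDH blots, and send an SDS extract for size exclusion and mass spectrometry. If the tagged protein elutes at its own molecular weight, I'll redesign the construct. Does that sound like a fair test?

That test would make you reject a good construct. Even the normal 28S proteins elute at monomer size from U2OS cells prepared like this. Your tubulin and GAPDH blots will pass regardless, because successful crosslinking of other proteins doesn't establish that your complex has survived.

Use unfixed cells, extract without denaturants, and run a native size-exclusion column, on which the 28S subunit stays whole. Find its peak from the endogenous small-subunit proteins and blot the fractions for FLAG. Judge the construct by whether tagged DAP3 follows that peak.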